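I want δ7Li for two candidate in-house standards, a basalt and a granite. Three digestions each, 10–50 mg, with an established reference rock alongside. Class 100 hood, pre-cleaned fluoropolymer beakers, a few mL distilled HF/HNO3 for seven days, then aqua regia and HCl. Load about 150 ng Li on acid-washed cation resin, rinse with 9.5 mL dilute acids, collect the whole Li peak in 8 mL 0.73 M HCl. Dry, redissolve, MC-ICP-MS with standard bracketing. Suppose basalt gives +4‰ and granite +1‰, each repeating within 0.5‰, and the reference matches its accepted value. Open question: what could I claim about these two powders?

The 3‰ gap is about six times the repeatability, and the reference rock checks the whole procedure from digestion to measurement. Could stray lithium have shifted the values? With distilled acids, washed resin and clean beakers in a Class 100 hood, a rough expectation for the blank is 0.1 ng or less, against 150 ng loaded. Even if that blank differed from the rocks by 30‰, it would move them by only about 0.02‰. A 0.5‰ shift would take around 2.5 ng, and contamination on that scale should also have displaced the reference. The blank is too small to matter here.

I could therefore assign working δ7Li values of +4‰ to the basalt and +1‰ to the granite, each repeatable within 0.5‰ over three independent digestions, with accuracy supported by the reference rock. The basalt is about 3‰ heavier and typical of mantle-derived rock, while the granite is typical of upper continental crust. Both powders appear uniform at the 10–50 mg scale tested and are suitable as in-house standards.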